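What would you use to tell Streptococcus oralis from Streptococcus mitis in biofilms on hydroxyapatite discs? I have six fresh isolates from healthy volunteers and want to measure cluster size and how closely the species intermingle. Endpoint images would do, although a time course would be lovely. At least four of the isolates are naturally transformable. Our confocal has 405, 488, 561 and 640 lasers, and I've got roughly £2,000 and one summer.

I'd integrate codon-optimised sfGFP and mScarlet-I at a neutral chromosomal site by natural transformation, using a constitutive promoter, the same resistance marker and roughly 1 kb flanks. That allows time courses and should fit your budget. Start with one isolate per species. Make every isolate you use in both colours and image each version alone beside its parent, since a construct may cause clumping in just one isolate, which growth and biomass checks can miss. Mix only versions that match their parents, swapping colours where possible.

Sequence all six genomes first (roughly £500), since these species are easily misidentified and you'll get the flanks and each strain's competence peptide. Their 16S sequences are too similar for straightforward FISH.

Image at 488 and 561 nm with a dipping objective, as the discs are opaque, allowing about an hour in aerated buffer for endpoint fluorescence to mature.

Give cloning a month. Pair any stubborn isolate with a GFP partner and counterstain everything with SYTO 62 at 640 nm, which also works for the parent comparisons. BiofilmQ measures both clustering and mixing.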